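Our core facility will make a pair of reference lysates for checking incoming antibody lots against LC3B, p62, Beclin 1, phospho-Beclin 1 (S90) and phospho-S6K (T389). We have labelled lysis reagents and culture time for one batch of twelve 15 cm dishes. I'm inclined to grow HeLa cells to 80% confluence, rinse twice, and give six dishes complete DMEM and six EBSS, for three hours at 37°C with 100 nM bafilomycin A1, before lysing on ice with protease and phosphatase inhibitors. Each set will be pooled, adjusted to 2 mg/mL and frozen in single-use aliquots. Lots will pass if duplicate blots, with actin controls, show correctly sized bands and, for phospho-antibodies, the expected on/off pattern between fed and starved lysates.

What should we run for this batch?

Quantity looks comfortable. A 15 cm dish of HeLa at this density should yield roughly 2 to 3 mg of protein, so each pool will supply several hundred 20 µg lanes. That also means any weakness in the fed versus starved contrast will be inherited by years of lot checks.

My concern is the bafilomycin, which I read as going into both sets. At 100 nM it is far above the low nanomolar range that inhibits the lysosomal proton pump, and mTORC1 depends on functioning lysosomes to sense amino acids. S6K T389 can lose its phosphate within tens of minutes once mTORC1 slows, so three hours is ample time for the fed signal to sag. I can't say how far it would fall in your cells, but a good antibody could fail because its positive control is weak. The same stress might also raise Beclin 1 S90 phosphorylation in the fed set, though I am less sure of that.

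In the starved dishes the drug is useful. It preserves LC3B-II and p62 that would otherwise be degraded, and it limits the amino acid recycling that could reactivate S6K. The fed dishes gain little from it, since LC3B, p62 and total Beclin 1 only need to give correctly sized bands. Carryover of medium doesn't worry me, as two rinses should dilute amino acids around a thousandfold or more. Cold lysis with inhibitors and single-use aliquots should adequately protect the phosphates.

I would run all twelve dishes, but give the six fed dishes fresh complete DMEM with matched DMSO and no bafilomycin, keeping 100 nM in the six EBSS dishes. Process them as planned, and expect phospho-S6K to be high in the fed pool and phospho-Beclin 1 to be higher in the starved pool.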